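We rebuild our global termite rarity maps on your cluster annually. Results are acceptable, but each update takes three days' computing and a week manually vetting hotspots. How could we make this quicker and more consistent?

I'd tackle the vetting first, since it is the larger cost and the likeliest source of inconsistency. The main saving is to record each decision once and review only what has changed.

1. Keep a decisions file with the record ID, verdict, reason, reviewer and date, and apply it automatically on each run. Seed it with whatever survives from last year. Store collection and specimen identifiers too, because portal IDs can change.
2. Automate the routine checks. Match names to a dated termite checklist, and use CoordinateCleaner to flag centroids, institutions and sea points. Exclude interceptions and introduced populations, particularly of Cryptotermes and Coptotermes.
3. Triage the hotspots. As starting rules, review those that are new, have shifted by more than 20%, or get over half their score from one species or dataset. Spot check 5 to 10% of the rest.
4. Generate a short report for each flagged cell showing its top species, their source records, sampling effort and the change since last year. Have two people score the same 20 cells against written criteria to expose disagreements.
5. Time each computing stage before optimising. Summing inverse ranges from a sparse species by cell table should take minutes at most, so three days suggests polygon overlays, distribution models or randomisations. Rasterise ranges once onto a fixed equal area grid, and run models or permutations as job arrays.
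6. Put the workflow in targets or Snakemake, with a container and fixed seeds, so that only species with changed inputs are rebuilt. Always redo the final sums and rankings, since a range extension alters that species' weight everywhere.

If much of the week goes on rejecting isolated specks around collecting sites, try damping the weights too. Species known from one or two localities usually have underestimated ranges, so inverse area overweights them. Use 1/(range area + c), with c far larger than a point buffer, starting near 60,000 km² for 30 km buffers. That is only a rough guide, so compare values from 0 to 120,000 km² and take the smallest that fades the specks while keeping small, well documented centres. Then hold it fixed between years.

Before switching, run last year's inputs and weights through the new pipeline and confirm that it reproduces the map and flags the hotspots you rejected by hand. A full rebuild is still needed whenever the grid or method changes. If time is short this year, do the decisions file and triage first, as unattended computing costs you much less than a week's attention.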